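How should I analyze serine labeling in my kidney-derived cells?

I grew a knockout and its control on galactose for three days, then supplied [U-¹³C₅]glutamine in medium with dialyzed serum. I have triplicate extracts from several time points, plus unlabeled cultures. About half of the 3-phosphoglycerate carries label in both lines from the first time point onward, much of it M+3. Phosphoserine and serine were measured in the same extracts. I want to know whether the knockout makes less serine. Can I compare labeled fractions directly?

Best answer: Yes, use the data you have.

Glutamine tracing often fails in galactose-grown cells because very little label reaches 3-phosphoglycerate (3-PG), leaving any difference in serine to rest on faint signals. When that happens, the fix is to spike [U-¹³C₆]glucose into the existing medium and extract after 10–30 minutes. In your cells, about half of the 3-PG is already labeled in both lines. You have the strong, matched precursor signal that the spike would be meant to provide, so proceed with the ordinary analysis.

1. Integrate M+0 through M+3 for 3-PG, phosphoserine and serine. Inspect the unlabeled cultures for interfering peaks.
2. Correct every distribution for natural isotope abundance.
3. For each metabolite in each replicate, divide M+3 by the sum of M+0 through M+3. Look at M+1 and M+2 as well, since glutamine carbon passes through the TCA cycle and can yield partly labeled products.
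4. Confirm that the M+3 fraction of 3-PG agrees between lines at each time. If it differs somewhat, divide each product fraction by it as an approximate correction.
5. Compare phosphoserine and serine between lines at matching times, showing the spread of the replicates. Give most weight to times when labeling is still rising, because a pool that has reached its plateau says little about how fast it filled. Remember that unlabeled serine from the medium dilutes the serine signal.
6. Compare total pools in the unlabeled cultures, normalized to cell number or protein.

Lower product labeling from equally labeled 3-PG points to reduced synthesis downstream of that precursor. Accumulated 3-PG with depleted phosphoserine and serine would strengthen that reading. Report the outcome as a relative comparison, since labeled fractions alone do not give absolute flux.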